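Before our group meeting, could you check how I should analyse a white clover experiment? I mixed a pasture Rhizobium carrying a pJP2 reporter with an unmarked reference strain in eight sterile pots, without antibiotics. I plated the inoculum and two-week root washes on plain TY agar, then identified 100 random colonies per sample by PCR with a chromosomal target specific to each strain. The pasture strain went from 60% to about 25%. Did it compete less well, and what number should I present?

Your counts can go straight into the ordinary competitive index. A decline can mislead when strain identity depends on a plasmid's resistance or stain, because some wild rhizobia lose even par-stabilised vectors such as pJP2 and then go uncounted. You plated without selection and identified colonies by their chromosomes. A pasture cell is assigned correctly whether or not it still has the reporter, so you need no retention control or correction for this calculation.

1. For each pot, calculate p, the number of pasture colonies divided by all colonies identified. Use the measured inoculum share, 0.60, as p₀.

2. Calculate the index as [p/(1−p)]/[p₀/(1−p₀)]. This allows for your unequal starting mixture. A pot at 25% gives (0.25/0.75)/(0.60/0.40), or about 0.22.

3. Take the natural logarithm of each index, and calculate the mean and standard error across the eight pots. The pots are your replicates, since colonies from one pot share a history.

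4. Form a 95% confidence interval as the mean plus or minus 2.365 standard errors, using the t value for seven degrees of freedom. Exponentiate the mean and both limits. This interval treats the inoculum share as known. To include its sampling error, add 1/60 + 1/40 to the squared standard error and take the square root before forming an approximate interval.

5. Plot all eight indices on a logarithmic axis, with the geometric mean, its interval and a line at 1. An interval wholly below 1 supports a competitive disadvantage.

If the pots agree reasonably well, report that the marked pasture strain colonised roots less well, with its ratio to the reference falling about four- to fivefold in two weeks. Keep the claim to the strain as you inoculated it and to root colonisation under these conditions, since success in forming nodules can differ.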